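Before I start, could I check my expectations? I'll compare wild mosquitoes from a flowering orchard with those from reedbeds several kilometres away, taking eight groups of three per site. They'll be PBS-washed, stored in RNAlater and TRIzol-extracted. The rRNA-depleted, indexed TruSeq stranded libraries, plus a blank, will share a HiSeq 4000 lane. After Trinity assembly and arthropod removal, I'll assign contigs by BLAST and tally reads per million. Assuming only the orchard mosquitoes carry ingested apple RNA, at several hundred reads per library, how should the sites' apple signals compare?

My first thought is that the libraries share a HiSeq 4000 lane, where index hopping could move apple reads into reedbed samples. I can size that roughly. Eight orchard libraries at 500 reads each supply 4,000 apple reads. Hopping at 0.1–2% would misassign about 4–80, spread across seventeen libraries, so each would receive between none and about five. Erasing the contrast would take misassignment of tens of percent, which is implausible. Unique dual indexes would remove most of even this trickle.

I also wonder whether conserved chloroplast or ribosomal sequences from reedbed plants could be assigned to apple. That could happen with short contigs and uncritical best hits, but a broad plant database and a requirement for discriminating matches should keep it minor. Several hundred reads may assemble only patchily, so I would assemble jointly and map each library back to the same contigs.

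I expect a clear orchard excess, with hundreds of apple reads per library against zero to a few in the reedbed libraries and blank. At roughly 20 million reads per library, that is around 10–30 reads per million against a few tenths or less. I would treat a stray reedbed read as background, without inferring apple feeding there.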